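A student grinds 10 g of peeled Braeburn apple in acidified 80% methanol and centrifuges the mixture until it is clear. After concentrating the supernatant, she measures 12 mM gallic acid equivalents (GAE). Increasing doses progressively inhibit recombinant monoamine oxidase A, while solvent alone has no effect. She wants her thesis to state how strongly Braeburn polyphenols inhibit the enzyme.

1. What is wrong with the usual approach of reporting crude IC50 as polyphenol potency?

Apple thaumatin-like protein survives this extraction, and the protein fraction also inhibits the enzyme, so polyphenols may be overcredited.

2. How can she check her cultivar?

She should run extract from 20–35 mg of flesh on reducing 15% SDS-PAGE, looking for a Coomassie band near 33 kDa.

3. What should follow if it appears?

She should separate by non-denaturing gel filtration, remeasure GAE in band-free polyphenol pools, and assay pools, protein and crude extract against matched blanks.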